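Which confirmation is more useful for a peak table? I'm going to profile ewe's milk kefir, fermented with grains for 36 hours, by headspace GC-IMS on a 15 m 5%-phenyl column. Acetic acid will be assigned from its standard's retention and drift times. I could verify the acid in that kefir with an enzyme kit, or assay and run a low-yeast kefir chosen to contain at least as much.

Best answer: Ask which test could contradict your label. Wherever identity rests on coordinates, another substance may share them. Proving that the intended one is present leaves that possibility untouched, whereas keeping it and reducing its rivals can expose the mistake.

Your kit will almost certainly find acetic acid, yet IMS can miss around 700 mg/L in dairy. The rivals are ethyl acetate and diacetyl, which can cover three of its peak positions. Your table could gain a false entry and lose two true ones.

Go with the low-yeast kefir, confirming by assay that its acid equals or exceeds your sample's. If the peaks are absent there, the acid is an unlikely source. Also run separate standards of all three compounds and ethanol, since labs disagree about the overlap and yours may resolve them. Relabel tentatively, only where your own standards match, and quote the acid from the assay. Where diacetyl coincides with it, switch to a polar column or explore drift temperatures from 60 to 140 °C. Keep the lowest that separates them, which may be near 120 °C.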